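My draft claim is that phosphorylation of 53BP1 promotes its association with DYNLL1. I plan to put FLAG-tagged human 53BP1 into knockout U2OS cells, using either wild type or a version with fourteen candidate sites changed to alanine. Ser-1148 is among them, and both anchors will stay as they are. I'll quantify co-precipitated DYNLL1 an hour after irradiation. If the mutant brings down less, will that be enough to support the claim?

The standard reasoning is that intact anchors leave missing phosphate as the explanation, but DYNLL1 holds more than the anchor. Ser-1148 is predicted to sit at the end of the bound strand. Alanine there modestly reduces binding and worsens the loss from changing Thr-1171 in the second anchor, probably by weakening the site directly. Binding also needs no phosphate and isn't significantly altered by irradiation, although basal phosphorylation could contribute. My comparison won't carry the claim.

I need to map both footprints and test the sites within them, including Ser-1148 and Thr-1171, alone and together. Wild type and an anchor-disabled version go alongside. Every sample gets a mock and a phosphatase arm, with complete dephosphorylation confirmed. If a mutant remains below treated wild type, the residue itself matters. If treatment brings wild type down to the mutant without shifting the mutant, I can say phosphate probably matters.

For the other sites, I'll first try keeping each anchor, at least five upstream residues and a short downstream margin. That won't address the retained sites. I'll check that this construct binds normally before using it further.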